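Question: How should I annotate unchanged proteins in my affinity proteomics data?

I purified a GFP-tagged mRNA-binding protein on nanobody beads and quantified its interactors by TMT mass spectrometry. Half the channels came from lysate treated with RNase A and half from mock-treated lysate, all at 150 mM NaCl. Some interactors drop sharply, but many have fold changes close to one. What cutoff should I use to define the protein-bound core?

Best answer: No cutoff on these channels can define that core. An unchanged protein could be attached through protein, or through RNA that the nuclease never reached. Some mRNA-containing particles survive 100 µg/mL RNase A in buffer like yours, seemingly because they are densely packed, and that affects a mass spectrometer just as it does a blot.

Run six conditions, comprising mock and RNase treatments at 150, 450 and 600 mM NaCl. Raise the salt before digesting, keep the washes identical, and collect about four independent replicates. Normalize each interactor to bait in its channel, then take the RNase/mock ratio at matching salt. Using the 150 mM mock for everything would confuse salt sensitivity with RNA dependence.

Annotate proteins whose ratio falls only at high salt as having protected RNA bridges. Those that already dropped have accessible ones. Those missing from the high-salt mock remain unclassified, pending an intermediate concentration. Proteins retained throughout are your candidate core, although they need not touch the bait.

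The generality of this protection is untested, and salt also changes RNase activity, so measure residual RNA in each condition.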